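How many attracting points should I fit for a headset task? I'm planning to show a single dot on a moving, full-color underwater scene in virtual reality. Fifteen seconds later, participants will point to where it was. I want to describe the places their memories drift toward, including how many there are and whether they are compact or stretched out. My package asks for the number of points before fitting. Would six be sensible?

Entering six cannot tell you how many there are. On static grayscale shapes and scenes, with delays of a second or two, dots passed between people form graded clusters, and in scenes even 20 prototypes fit poorly. Mapping that density, called serial reproduction, shows more detail. This isn't established for moving color scenes or fifteen-second delays, so try both approaches on one scene.

Start about 500 chains at uniformly random positions. Give each response to someone new to that chain for about 20 iterations, and confirm that the distribution stops changing. Smooth the final positions, trying the Gaussian width used for static scenes, 0.04 of image size. Separately, fit prototypes to an equal number of single reproductions, roughly 10,000.

Now collect fresh single reproductions under your headset conditions. Compare whether their errors better follow the fit's predicted directions or the directions in which the density rises.

Give smoothing and viewing conditions with any peak count, and adopt whichever description better predicts those fresh errors.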